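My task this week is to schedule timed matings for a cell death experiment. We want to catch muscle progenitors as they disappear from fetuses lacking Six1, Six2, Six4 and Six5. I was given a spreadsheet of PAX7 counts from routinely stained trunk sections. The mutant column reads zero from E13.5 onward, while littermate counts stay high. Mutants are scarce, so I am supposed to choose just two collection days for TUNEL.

Choosing E12.5 and E13.5 would assume that the cells vanish when their staining does. But these deletions remove regulators of Pax7. Progenitors could become too dim to count days before they disappear, while littermates stain perfectly, and I would spend our mutants on the wrong window.

The schedule must wait until I restain banked tissue. I will give adjacent sections of mutant back muscle citrate alone, acetone alone or both, including controls without primary. For acetone, slides spend 10 minutes at −20°C and then dry in air for 10 minutes before blocking. This can expose PAX7 cells missed by routine processing, but the size of the benefit is unknown, so my own slides must decide.

The treatment with the best specific signal in mutant nuclei then goes across every age and both genotypes, with counts normalized to myosin-positive area. I will trust a late zero only if the same protocol finds mutant progenitors earlier. My two collection days will fall within that revised decline. I will also stain for MYOD and myogenin, since differentiation could empty the pool without any death.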